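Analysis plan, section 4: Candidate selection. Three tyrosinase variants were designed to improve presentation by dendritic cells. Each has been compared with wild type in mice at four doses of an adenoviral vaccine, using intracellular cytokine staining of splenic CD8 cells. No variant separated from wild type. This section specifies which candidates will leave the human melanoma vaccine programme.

Unequal antigens can give equal mouse responses across adenoviral doses, perhaps because output per transduced cell stays high as cell numbers fall. Support for this is thin, so we will test it before eliminating anything. Candidates will be compared as mRNA, piloted from 1.5 µg to give measurable wild-type responses clearly below adenoviral levels. We will also transduce human dendritic cells, paired within six donors, measuring antigen and viability at 48 hours. Variant-to-wild-type ratios and confidence intervals will be calculated separately by platform. Elimination requires that both added comparisons also exclude our twofold target.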